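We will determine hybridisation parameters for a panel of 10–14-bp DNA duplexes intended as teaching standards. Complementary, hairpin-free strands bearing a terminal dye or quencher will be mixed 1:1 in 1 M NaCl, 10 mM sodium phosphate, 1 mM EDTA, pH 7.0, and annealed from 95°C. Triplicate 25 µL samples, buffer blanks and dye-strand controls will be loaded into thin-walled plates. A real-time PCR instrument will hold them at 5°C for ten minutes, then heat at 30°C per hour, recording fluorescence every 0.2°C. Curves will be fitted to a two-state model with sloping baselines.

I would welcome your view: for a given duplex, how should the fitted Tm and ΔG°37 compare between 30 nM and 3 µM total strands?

I'll follow the dilute sample, since it has the least margin. Each well receives 0.75 pmol of strands, and some could remain on tips or walls. Losing half of both strands would lower Tm by roughly 2°C and shift ΔG°37 by about 0.4 kcal/mol. Short DNA usually sticks much less than that to polypropylene, and the dye-strand controls would reveal gross losses.

Once heating starts, can the strands keep up? At Tm, each free strand is at 7.5 nM. With an association rate constant of roughly 10⁶–10⁷ per molar per second in 1 M salt, relaxation takes about 4–45 seconds. At 0.5°C per minute, that means a lag of a few tenths of a degree at most, and a hundred times less at 3 µM. This is small beside the concentration effect.

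Finally, contact between dye and quencher can stabilise the duplex, but it contributes equally at both concentrations.

I therefore expect the usual relation, 1/Tm = ΔS°/ΔH° + (R/ΔH°)ln(Ct/4), to hold. For formation enthalpies of roughly −70 to −110 kcal/mol, Tm should be about 9–13°C higher at 3 µM than at 30 nM. With the correct concentration entered in each fit, ΔG°37 should agree within a few tenths of a kcal/mol.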